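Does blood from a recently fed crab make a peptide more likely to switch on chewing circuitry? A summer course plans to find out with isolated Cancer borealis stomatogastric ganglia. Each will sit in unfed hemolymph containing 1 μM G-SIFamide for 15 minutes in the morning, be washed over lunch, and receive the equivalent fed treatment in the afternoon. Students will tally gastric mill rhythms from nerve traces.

A single standing exposure to 1 μM G-SIFamide in hemolymph leaves these ganglia largely unable to answer the peptide with another gastric mill rhythm, even once washed.

1. What would a low afternoon tally say about feeding?

It would say very little. Every fed trial follows a suppressing treatment, so rhythms would be scarce even if the two hemolymph types were identical. The earlier exposure is enough to cause the loss, although its mechanism is unknown.

2. Could faster pyloric cycling and dorsal gastric bursts show that a ganglion had recovered?

They could not. The first survives suppression, and the second usually does. Students must look for the whole pattern, in which lengthy inferior cardiac bursts accompany breaks in pyloric cycling while the lateral gastric, anterior median and dorsal gastric neurons fire in coordination.

3. How should the timetable change?

Replace the two sessions with one hemolymph challenge per ganglion, choosing fed or unfed by lottery. The course should accept the additional dissections and compare the fraction of ganglia showing the full pattern in each group.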